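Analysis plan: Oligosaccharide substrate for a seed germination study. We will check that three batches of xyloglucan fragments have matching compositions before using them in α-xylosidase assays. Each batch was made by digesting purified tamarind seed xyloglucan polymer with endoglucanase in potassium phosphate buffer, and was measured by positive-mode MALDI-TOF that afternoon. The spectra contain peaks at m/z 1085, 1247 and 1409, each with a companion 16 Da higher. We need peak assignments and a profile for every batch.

The companions will be treated as potassium adducts. That reading becomes unsafe for free oligosaccharides extracted from germinating xylosidase-deficient seeds, where oxidized sugars can accumulate and their sodium adducts overlap the potassium peaks. Although our material originates in seeds, it is a fresh hydrolytic digest of purified polymer. The fragments have never been part of a living tissue's soluble pool, and the buffer accounts for the potassium. Conventional MALDI processing is therefore sufficient, and no negative-mode LC-MS/MS is scheduled.

1. We will assign 1085 and 1101 to Hex₄Pent₃, 1247 and 1263 to Hex₅Pent₃, and 1409 and 1425 to Hex₆Pent₃. These labels give compositions and do not distinguish isomers.
2. After baseline subtraction, we will add the sodium and potassium peak areas for each composition, since the balance between adducts can vary from spot to spot.
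3. Each sum will be expressed as a percentage of the total for all three compositions and averaged over replicate spots.
4. We will compare differences between batches with the variation between spots, and pool the batches whose profiles agree.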